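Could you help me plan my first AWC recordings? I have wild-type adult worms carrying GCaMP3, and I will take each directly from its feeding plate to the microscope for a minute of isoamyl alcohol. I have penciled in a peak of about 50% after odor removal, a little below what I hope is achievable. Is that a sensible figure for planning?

Plan on roughly 0% with that handling. In adults that have just been eating, the removal response can be effectively off, so trimming the expected peak is not enough. Make a stay on a plate without food part of your protocol. Try several durations up to two hours, with fresh animals for each, and take the briefest that gives consistent responses. Time it from leaving the lawn to stimulation, and hold it constant. Not every lab sees the same dependence, so include some directly picked worms to test it yourself.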